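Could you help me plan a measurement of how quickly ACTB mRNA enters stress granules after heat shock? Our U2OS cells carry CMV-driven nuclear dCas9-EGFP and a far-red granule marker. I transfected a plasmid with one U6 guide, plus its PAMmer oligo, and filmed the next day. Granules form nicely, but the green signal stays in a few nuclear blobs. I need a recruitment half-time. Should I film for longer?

Longer movies won't give a half-time if the mRNA is unlabeled. Those blobs are probably nucleoli holding empty dCas9, which suggests that CMV makes more protein than one cassette can load.

First, keep your spacer and put six complete U6–spacer–scaffold–terminator cassettes on one plasmid with an mCherry marker. This matters most. Use Gibson assembly with unique linkers, propagate in a recombination-deficient strain, and verify the cassette count.

If you can, switch to Tet-On dCas9 to reduce background. Start near 1 µg/mL doxycycline 12 hours before transfection, adjusting until guide-free cells have visible nuclei and dark cytoplasm.

About 24 hours after delivering plasmid and PAMmer, measure (mean cytoplasm − background)/(mean nucleus − background) in roughly 100 unstressed, mCherry-positive cells per condition. Six copies is not a proven optimum, so include one and three. The ratio should climb with copy number and exceed copy-matched non-targeting controls.

Confirm smFISH colocalization and unchanged ACTB RNA and protein. Then apply heat and fit granule enrichment over time, running the non-targeting control alongside.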